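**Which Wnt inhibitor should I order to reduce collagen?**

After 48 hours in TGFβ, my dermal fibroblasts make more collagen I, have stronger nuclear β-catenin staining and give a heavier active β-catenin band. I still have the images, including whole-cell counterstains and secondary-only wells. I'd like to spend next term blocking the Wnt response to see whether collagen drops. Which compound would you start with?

**Best answer:** First establish that there is a Wnt response to block. TGFβ can produce all three observations while canonical transcription stays uninduced, with β-catenin simply building up across the cell.

Reanalyse each cell as **(nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background)**, using your secondary-only wells for backgrounds. An APC knockdown control should push this ratio up. If TGFβ leaves it at or below vehicle, your images don't justify the inhibitor project. Reports on TGFβ conflict, so run AXIN2 qPCR on your own cells before ordering.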